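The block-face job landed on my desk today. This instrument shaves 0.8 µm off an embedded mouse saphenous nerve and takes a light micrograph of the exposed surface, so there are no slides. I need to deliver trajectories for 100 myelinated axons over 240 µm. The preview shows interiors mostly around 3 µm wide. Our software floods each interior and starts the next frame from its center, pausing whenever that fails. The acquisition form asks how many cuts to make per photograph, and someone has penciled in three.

A quick estimate would say that a third as many frames means a third as many corrections, and it would probably get even the direction wrong. With axons this thin, I should expect roughly a third more corrections at two cuts per photograph, and nearly half more at three.

Imaging the block helps alignment, but the axons still wander and change shape. The inherited seed has only a few pixels to land in, and misses per step rise faster than the frame count drops. I could multiply the spacing by the tangent of a plausible tilt and find a shift smaller than the radius, but that margin belongs to a straight, regular tube.

I'll request a photograph after every cut, particularly since a shaved surface is gone for good. My order of work is this.

1. I'll convert preview inner areas with d = 2√(area/π) to confirm that many axons fall below 4 µm.
2. I'll set about ten pixels across an axon, or roughly 0.3 µm per pixel, and save grayscale. Binarizing can break the myelin ring and let fills escape.
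3. I'll align a short opening run and trace it using all frames, alternate frames and every third frame. The same axons go into each pass, with the smallest in their true proportion. My expected penalties have a narrow basis and may differ on this instrument.
4. I'll compare total stops over equal depth, then budget axons × images × the measured rate. At full sampling, that is 100 × 300 × stops per axon per image. This predicts interruptions, so hours need separate timing.
5. I'll propagate every axon, placing circles manually where the interior won't fill.
6. I'll review for jumps, traces in pale spaces between sheaths, and abrupt area changes as a percentage of each axon's mean, allowing more fluctuation in the thinnest.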